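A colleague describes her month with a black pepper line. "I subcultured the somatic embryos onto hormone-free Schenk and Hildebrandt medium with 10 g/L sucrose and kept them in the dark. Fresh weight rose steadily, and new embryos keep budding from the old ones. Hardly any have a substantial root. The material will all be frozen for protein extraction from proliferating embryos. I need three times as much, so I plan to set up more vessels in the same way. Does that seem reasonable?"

Her plan is sound. Continued budding and poor roots on sucrose become a concern when pepper embryos are being converted into plants for soil. At that stage, carrying sucrose forward at 3% gives weak taproots and heavy hardening losses, and the remedy is to use 3% glucose in its place.

Her material, however, is going into the freezer as proliferating embryos. Nothing has to root or survive potting, and the budding is exactly what she needs. Darkness and hormone-free medium with 10 g/L sucrose are appropriate for this purpose. Moving to 3% glucose would suppress multiplication and work against her.

She should divide healthy embryo clusters among fresh vessels at her usual inoculum and keep the same subculture interval. To find the number of vessels, she can divide the required tissue mass by her average harvest per vessel, then add a few for contamination and stock maintenance. Harvesting at a consistent culture age and freezing promptly will help keep the extracts comparable. The recipe can stay as it is.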